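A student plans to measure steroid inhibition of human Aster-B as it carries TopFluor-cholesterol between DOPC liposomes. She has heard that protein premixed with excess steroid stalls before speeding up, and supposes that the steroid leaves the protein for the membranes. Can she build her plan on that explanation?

**What is wrong with premixing and taking initial slopes?**

They capture a temporary stall, which lengthens with dose, and so overstate sustained inhibition.

**Can she rely on her explanation?**

It is likely, but the support is indirect: such steroids are known to enter bilayers. Her plan need not depend on it, because changing the addition order nearly eliminates the stall whatever its cause.

**What should she do?**

She should give steroid and liposomes two minutes together, add protein last, and examine the entire trace before fitting, expecting partial inhibition.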